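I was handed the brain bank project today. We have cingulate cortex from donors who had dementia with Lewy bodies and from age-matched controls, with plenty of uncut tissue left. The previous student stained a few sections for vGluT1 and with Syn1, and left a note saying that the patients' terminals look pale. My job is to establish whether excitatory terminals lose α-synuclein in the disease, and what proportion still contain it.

I should measure every donor with both Syn1 and a C-terminal antibody before claiming any loss. Syn1 needs residues 91–99, on the border of the fibril core, and α-synuclein is aggregating in these brains. A pale terminal might hold protein that Syn1 cannot reach. Dropping pSer129-positive terminals would not exclude that possibility.

Here is the order I will work in.

1. I'll pick an antibody recognizing human residues around 130–140, and check both antibodies on knockout material if I can get it.
2. I'll cut three adjacent series per donor. Two get vGluT1 plus one α-synuclein antibody each, which avoids cross-detection of same-host primaries. The third gets pSer129 to confirm pathology without competing at the C-terminus.
3. I'll segment on vGluT1 alone, record background-subtracted α-synuclein intensity, and count terminal density, since synapses themselves may have disappeared.
4. Each antibody gets a threshold from its own negative control, held constant across donors. If their positive fractions differ much in control brains, I'll suspect unequal sensitivity.
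5. I'll average within donors, then report each antibody's positive fraction and its intensity loss, 100 × (1 − disease mean / control mean).
6. I'll shift the thresholds up and down, because modest dimming can produce a dramatic fall in positive counts.

The two intensity estimates will go first in my report. If both fall, I have support for depletion. If terminals vanish only with Syn1, I'll describe possible masking and avoid calling them empty.

The evidence for masking is thin, and affinity could also separate the antibodies, so I need my own comparison and cannot borrow a correction factor. Truncation can also remove the C-terminal epitope. Finally, neither stain tells me whether the remaining protein is soluble. For that I would need biochemical fractionation of frozen tissue.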